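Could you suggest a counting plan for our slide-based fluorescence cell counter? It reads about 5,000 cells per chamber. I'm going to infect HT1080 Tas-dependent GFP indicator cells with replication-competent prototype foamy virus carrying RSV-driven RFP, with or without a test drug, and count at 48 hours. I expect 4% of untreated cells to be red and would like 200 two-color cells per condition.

Ordinarily you would equate red with green and load one chamber, but only about 10% of this virus's red cells are green at 48 hours, leaving you around 20.

Divide your target by the red fraction times the green share: 200/(0.04 × 0.1) = 50,000 cells. Inhibition can appear mainly in that share, so report it alongside RFP titer. Load ten chambers for the untreated sample. Size the drug sample from its own pilot, or assume a 1% share for strong inhibition and take at least 500,000 cells to a flow cytometer.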